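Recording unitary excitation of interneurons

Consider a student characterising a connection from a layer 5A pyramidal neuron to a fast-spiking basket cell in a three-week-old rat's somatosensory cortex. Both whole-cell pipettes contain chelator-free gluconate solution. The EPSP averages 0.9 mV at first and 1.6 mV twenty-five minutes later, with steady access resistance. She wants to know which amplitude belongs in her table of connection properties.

Most people would first add spermine to the interneuron's pipette, assuming the polyamine washout familiar from other synapses. That is unlikely to help. Here, presynaptic dialysis apparently raises release even without chelator, nearly doubling EPSPs within half an hour as failures and paired-pulse ratio fall. Mechanisms transfer poorly, for even the corresponding layer 2/3 connection remains stable.

Instead, hold the interneuron for at least 45 minutes and patch a fresh connected pyramidal cell. Separately, reverse the roles. Limited evidence suggests that only pyramidal replacement restarts growth. Report both amplitudes, treating the earlier as probably more physiological.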